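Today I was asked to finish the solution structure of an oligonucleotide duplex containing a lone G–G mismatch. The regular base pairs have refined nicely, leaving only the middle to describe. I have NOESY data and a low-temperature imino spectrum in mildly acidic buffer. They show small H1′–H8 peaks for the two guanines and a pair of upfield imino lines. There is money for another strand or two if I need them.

What can I actually infer? With NOEs scaling as r⁻⁶, syn at 2.5 Å should be about tenfold stronger than anti at 3.7 Å. Yet if the guanines swap conformations at a slow to intermediate rate, broadening can make both look anti. The iminos are ambiguous too. An exposed one can persist in this buffer, and one bonded to a carbonyl also appears upfield. They establish neither two bonds nor an open pair.

1. I'll adopt a Hoogsteen pair exchanging between syn–anti and anti–syn as my hypothesis. The anti imino binds syn O6, the anti amino binds syn N7, and the syn imino is exposed.

2. I'll inspect the data for broad aromatic and NOESY peaks and extra iminos from neighboring pairs. Broadened intensities stay out of my distance list. If the flanks are symmetric, the two mismatch lines represent states, each receiving signal from both residues. Unequal flanks may favor one orientation.

3. I'll spend the money on replacing one guanine with N1-methylguanosine, since stopping the swap matters most. Unable to donate an imino bond, it should settle into the syn role. My alternative is 8-bromoguanosine, which favors syn.

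4. I'll collect aromatic carbon–proton correlations, seeking a C8 around 4 ppm downfield of helical anti values. For confirmation, I want an H1′–H8 NOE approaching the cytosine H5–H6 reference. In RNA, an unmoved C1′ would not rule out syn.

5. I'll check that I caught a state already present. Methylation should remove the syn imino and leave the anti and remaining iminos nearly in place. Changes throughout the helix would make the analogue a doubtful stand-in.

6. I'll refine each orientation independently. For RNA, I'll permit trans α and γ with a C3′-endo sugar at the syn residue. I won't borrow the shortened C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.

Trapping evidence is limited to a few short duplexes near pH 5.4, though crystallography and other NMR work support the geometry. My own controls must decide this case.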